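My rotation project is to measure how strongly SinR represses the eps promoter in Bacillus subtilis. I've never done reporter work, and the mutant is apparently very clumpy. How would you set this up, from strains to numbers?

I'd compare a single-copy PepsA-lacZ fusion with and without sinR, in strains with their matrix genes intact. Run an epsH-deleted pair alongside, since removing the exopolysaccharide largely stops the clumping. Don't rely on that pair alone, because blocking polysaccharide synthesis can change a regulator's apparent effect, even when both strains share the deletion. That may not happen with SinR, so check.

1. Ask for an existing reporter, as it is widely used. Otherwise, clone the whole region between slrR and epsA into an amyE integration vector such as pDG268, sequence it, and confirm integration by loss of starch digestion.
2. Make wild-type, sinR, epsH and epsH sinR reporter strains, plus a strain without lacZ for background and ideally a sinR-complemented one. In NCIB 3610, use SPP1 transduction or a competent comI derivative. Introduce the sinR deletion last, check it by PCR and freeze it promptly, since suppressors arise readily.
3. Grow three independent colonies per strain on each of three days. Dilute starters to an OD600 of 0.02 in MSgg, shake at 37 °C, and sample at about 0.5 and hourly into early stationary phase. To explain a pellicle phenotype, use static cultures instead, harvesting film and liquid together. Disperse clumps by mild sonication, record that suspension's OD, pellet 1 mL and freeze it.
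4. Resuspend in 1 mL of Z buffer with fresh beta-mercaptoethanol, and lyse with 0.2 mg/mL lysozyme at 30 °C for about 15 minutes. Add 200 µL of 4 mg/mL ONPG, time until pale yellow, and stop with 500 µL of 1 M sodium carbonate. Spin and read A420, aiming for 0.2 to 0.8. The mutant lysate will probably need diluting.
5. Calculate Miller units as 1000 × A420 / (minutes × mL of culture assayed × OD600). Subtract background, divide mutant by parent at matched growth stage, and report the intact pair's three daily ratios with their geometric mean. If the epsH pair agrees closely, you can use it routinely under those conditions.

Expect the largest ratio in exponential growth, before SinI relieves repression in the parent. If clumps persist, normalise to total protein. Deleting tasA too helps, but needs the same check against intact strains. A GFP fusion with flow cytometry is better if you want to know what fraction of cells switch the promoter on.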